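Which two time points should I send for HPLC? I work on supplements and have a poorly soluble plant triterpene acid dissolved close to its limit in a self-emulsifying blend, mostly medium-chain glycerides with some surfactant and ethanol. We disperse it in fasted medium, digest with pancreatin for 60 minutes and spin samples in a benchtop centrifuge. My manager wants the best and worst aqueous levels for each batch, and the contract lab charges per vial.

Most people would pick the start and the 60-minute endpoint, expecting digestion either to release the compound or to precipitate it steadily. That pair can miss the worst level entirely. With blends like yours, the compound can enter dense oil and precipitate within minutes of enzyme addition, then partly return.

Take your best case at the end of dispersion, just before pancreatin. Fine droplets survive the spin, so their contents count as aqueous. Take your worst case about 5 minutes after pancreatin, straight into lipase inhibitor.

Spin both alike, say at 9,800 g and 37 °C for 15 minutes, and keep your tip clear of the oil above the pellet. Assay unspun material too, then calculate 100 × aqueous / total, allowing for enzyme and titrant volumes. Expect the first near 100% and the second much lower.

This timing rests on one acidic drug and its salts, so pay for one pilot covering dispersion and 5, 10, 15, 30 and 60 minutes. Use its minimum for later batches.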